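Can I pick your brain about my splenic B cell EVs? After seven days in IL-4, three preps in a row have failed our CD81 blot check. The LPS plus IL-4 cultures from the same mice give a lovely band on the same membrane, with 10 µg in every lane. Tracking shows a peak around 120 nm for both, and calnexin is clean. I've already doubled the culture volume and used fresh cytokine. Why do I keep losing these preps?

You probably aren't losing them. The likeliest problem is the CD81 check, because the tetraspanins on mouse splenic B cell vesicles depend on the stimulus. After seven days in IL-4 alone, CD81 and CD63 are often too faint to blot while CD9 remains detectable. LPS brings CD81 up, which fits your good band.

Blot your leftover preps for mouse CD9, which also suits comparing both conditions. Load 10 µg, nonreduced, and look at about 22 to 27 kDa. The pattern may vary between labs, so include your LPS plus IL-4 prep as a positive control. Serum can contribute CD9, so process an equal volume of cell-free medium too. Accept preps with clear CD9 above that blank and clean calnexin, provided cell lysate shows calnexin.

If CD9 is faint only in the IL-4 preps, I'd consider two other explanations:

- There are very few B cell vesicles. IL-4 alone supports survival but drives little proliferation. Your 10 µg may be mostly serum protein, and medium particles can also peak near 120 nm. Doubling the volume brings more background too, so a 10 µg lane looks the same. Use more cells per mL, EV-depleted medium and size exclusion cleanup.
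- The cells are dying by day seven. Clean calnexin argues against ER contamination but doesn't establish a healthy culture. If viability is poor, collect both conditions at 48 to 72 hours and recheck all three tetraspanins.

To separate these, count live cells on days two, four and seven. Load material from equal live cell numbers, include cell lysates, and add MHC II and TSG101 or ALIX. If particles and protein resemble the blank and all the markers are faint, you have low output. Clear TSG101 or ALIX with weak tetraspanins points to composition, and the lysates will show whether the cells themselves express less. A twofold dilution series of the LPS prep will tell you how large a drop your blot can detect.

Keep the preps that pass on CD9 and report CD81 as below detection, using CD9 or MHC II bead capture if you need more sensitivity. If yield really is low and you just need vesicles without LPS, add anti-CD40 to the IL-4, accepting that those cells will be activated.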